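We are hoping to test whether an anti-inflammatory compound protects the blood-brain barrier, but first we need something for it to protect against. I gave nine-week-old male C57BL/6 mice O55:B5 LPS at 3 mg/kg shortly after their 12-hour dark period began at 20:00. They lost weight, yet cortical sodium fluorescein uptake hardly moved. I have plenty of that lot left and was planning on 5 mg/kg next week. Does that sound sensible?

I would lower the dose and give it twice. At 5 mg/kg you may see some leak, but you also risk deaths, leaving only the hardier animals to measure. Two doses of 2 mg/kg can produce reliable leak with negligible mortality.

Prepare your LPS at 0.5 mg/mL in PBS, thawing aliquots no more than twice. At 21:00, inject 4 µL per gram intraperitoneally under red light. Give the same volume at 21:00 the next day, with controls receiving PBS both times. Follow weights and your approved humane endpoints throughout.

At 21:00 on day three, inject 100 µL of 100 mg/mL sodium fluorescein under the skin. Anesthetize 45 minutes later, take serum, and perfuse with cold heparinized PBS. After correcting for dilutions, report dye per gram of cortex divided by dye per microliter of serum.

This schedule has limited support, and not every lab sees the same thing. Make sure a few mice tolerate it and clearly exceed controls before adding your compound. Should the signal stay low, review the room lighting, injection times and aliquot history before touching the dose.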